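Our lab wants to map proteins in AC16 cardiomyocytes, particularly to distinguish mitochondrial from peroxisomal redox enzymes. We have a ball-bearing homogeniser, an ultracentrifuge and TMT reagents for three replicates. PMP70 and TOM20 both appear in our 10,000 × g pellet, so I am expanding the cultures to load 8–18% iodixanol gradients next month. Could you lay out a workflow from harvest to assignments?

Use finely stepped differential centrifugation, and pilot it before expanding more cultures. Your mixed pellet shows only that both organelles sediment by 10,000 × g. Across several spins, they can have clearly different profiles, probably because mitochondria tend to be larger and sedimentation scales with diameter squared. Your proposed gradient sorts by density and may leave them close together. It offers better overall resolution, but takes roughly four times the cells and three times the fractionation time.

1. Homogenise gently in cold, isotonic, detergent-free sucrose. Remove unbroken cells at 200 × g.
2. Spin each successive supernatant harder to collect nine pellets. A reasonable starting series is 1,000, 3,000, 5,000, 9,000, 12,000, 15,000, 30,000, 79,000 and 120,000 × g. Allow 10–20 minutes for each of the first seven and about 45 for each of the last two. Keep the final supernatant as fraction ten.
3. Blot the pilot for TOM20 and PMP70, looking for different distributions. The advantage over gradients has thin support, and other laboratories' results are mixed, so let this check decide.
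4. Prepare three replicates, quantify each in its own multiplex, and scale every protein's ten values to sum to one.
5. Plot the markers on principal components, going beyond the first two before declaring any overlap.
6. For each pair of compartments, use full profiles to divide the mean Euclidean distance between marker sets by the mean distance within each set in turn. Ratios near one flag poor separation. Expect the most difficulty with peroxisome/ER, ER/plasma membrane and lysosome/mitochondrion.
7. Include endosomal markers, because they can share the peroxisomal profile in AC16 cells.
8. Merge unresolved classes, classify, and examine cross-validated marker F1 scores. Expect confident single locations for somewhat over a third of proteins, and use imaging for important enzymes that land in a merged class.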